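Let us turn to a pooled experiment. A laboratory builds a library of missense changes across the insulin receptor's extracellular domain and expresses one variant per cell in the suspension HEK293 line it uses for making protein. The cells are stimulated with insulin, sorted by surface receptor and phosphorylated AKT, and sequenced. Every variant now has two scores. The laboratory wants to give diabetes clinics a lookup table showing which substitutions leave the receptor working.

A table released now could label defective receptors as normal. Production cells can conceal a defect on both scores, possibly by folding marginal proteins better, and deeper sequencing cannot correct that.

Rescreen every apparent pass in liver-derived cells and an unrelated non-production line, keeping the readout identical. Check that each host detects a known mild folding mutant, and set its cutoffs from benign and pathogenic controls. Write "normal" only where both hosts pass the variant. Evidence on how often concealment happens is scant, so compare the three screens to find out for your library.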